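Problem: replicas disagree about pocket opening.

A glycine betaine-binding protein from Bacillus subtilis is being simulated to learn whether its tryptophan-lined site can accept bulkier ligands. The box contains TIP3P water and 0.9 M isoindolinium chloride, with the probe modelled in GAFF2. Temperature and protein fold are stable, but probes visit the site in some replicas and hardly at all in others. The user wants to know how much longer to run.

The telling detail is an aromatic probe at nearly molar concentration. Its positive charge is screened within a few ångströms and may not prevent stacking. Probes caught in stacks visit the pocket less, and longer runs will not remove that tendency.

Diagnosis: Measure probe cluster sizes and the ring-centre g(r) in each replica. Enduring stacks together with a large peak between 3.5 and 6 Å indicate aggregation. If the probes are dispersed, simply extend sampling.

Fix: For aggregated probes, anchor a zero-charge dummy at the aromatic centroid. Apply a Lennard-Jones potential between dummies, using Rmin = 12 Å (6 Å in Amber's Rmin/2 field) and ε = 0.0001 kcal/mol. Explicitly cancel its terms with every other atom type, because default combining rules would push away water and the tryptophans.

Verification: The new g(r) should lose its stacking peak and approach one. Drop the frames recorded during mixing and compare the replicas again.

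Limits: Experience with these settings is sparse, so repeat the check whenever the probe or force field changes. The added repulsion can also exclude double occupancy of the site.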